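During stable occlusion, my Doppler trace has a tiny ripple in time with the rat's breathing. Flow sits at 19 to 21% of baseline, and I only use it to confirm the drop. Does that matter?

No, that doesn't matter. A small ripple in time with breathing is normal, and comes from slight movement between the probe and tissue, along with respiratory swings in blood pressure. A steady 19 to 21% of baseline is a drop of about 80%, comfortably beyond the usual 70% criterion.

Just average over 10 to 30 seconds, using the same window for baseline and occlusion, and carry on as you are.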